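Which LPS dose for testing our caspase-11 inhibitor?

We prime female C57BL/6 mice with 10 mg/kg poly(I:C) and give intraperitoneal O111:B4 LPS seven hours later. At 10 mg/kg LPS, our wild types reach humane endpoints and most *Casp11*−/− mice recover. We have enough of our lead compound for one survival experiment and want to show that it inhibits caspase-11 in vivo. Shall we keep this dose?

Choose the lowest dose at which primed *Tlr4*−/− mice reliably reach humane endpoints. Despite priming, death at 10 mg/kg can still require TLR4, so a TLR4 blocker could pass your test.

Pilot around 25 mg/kg in PBS in wild types and both knockouts, watching beyond 48 hours. That figure comes from one colony, so yours may differ. Confirm that *Casp11*−/− mice keep an advantage, but expect only about a quarter to survive, and don't lower the dose to save more. Then compare compound with vehicle in both wild-type and *Tlr4*−/− mice. Protection should persist without TLR4.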